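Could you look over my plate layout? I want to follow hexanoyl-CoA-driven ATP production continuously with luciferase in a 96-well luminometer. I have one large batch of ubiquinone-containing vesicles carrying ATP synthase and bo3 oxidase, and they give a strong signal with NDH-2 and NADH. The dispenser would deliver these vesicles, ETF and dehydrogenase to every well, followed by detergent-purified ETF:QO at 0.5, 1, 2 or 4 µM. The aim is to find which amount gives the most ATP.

Dispensing an enzyme onto one shared vesicle batch is the normal way to titrate it, but here every dose could suppress your signal. Added afterwards, ETF:QO transfers electrons yet can impair ATP synthesis at around 0.5 µM and above, even where 1 µM NDH-2 is harmless. Proton leak is the likely explanation.

Vary the loading during reconstitution instead. For each batch, hold 400 µL of 10 mg/mL liposomes in 0.5% sodium cholate on ice for 10 minutes. Add 200 µg ATP synthase, 35 µg bo3 oxidase and finally ETF:QO, centring your series on 120 µg and including a zero. Make up to 500 µL, leave for 15 minutes at 4 °C, and desalt cold. Pellet for an hour at 100,000 × g and resuspend in 200 µL.

Give each batch NDH-2/NADH wells to verify coupling, plus hexanoyl-CoA wells with and without gramicidin. Compare loadings using only the ATP that gramicidin abolishes. The tolerance threshold may vary between preparations, so use a spare row to titrate ETF:QO onto NADH-driven vesicles and find yours.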